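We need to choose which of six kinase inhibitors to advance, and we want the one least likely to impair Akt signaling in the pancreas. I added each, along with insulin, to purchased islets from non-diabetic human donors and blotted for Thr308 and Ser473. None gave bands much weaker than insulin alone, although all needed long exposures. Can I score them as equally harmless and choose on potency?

Hold the ranking, because there may have been no response to inhibit. Purchased human islets often barely answer insulin or IGF-1, partly because overactive mTOR/S6K1 shuts down IRS signaling.

First compare vehicle, IGF-1 (100 ng/mL), MSDC-0160 (10, 20 or 50 µM), and the pair over 90 minutes. By turning mTOR down, MSDC-0160 can bring back stimulation at both sites. Then rank your inhibitors by how much of that restored phospho/total Akt increase they remove.

Not every laboratory sees this resistance, so let each donor's ligand-only lane show whether it applies.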